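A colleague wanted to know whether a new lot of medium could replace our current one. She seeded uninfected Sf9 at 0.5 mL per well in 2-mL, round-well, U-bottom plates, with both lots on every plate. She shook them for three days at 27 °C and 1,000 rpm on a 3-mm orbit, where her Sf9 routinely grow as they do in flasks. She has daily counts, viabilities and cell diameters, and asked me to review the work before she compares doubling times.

Her setup suits her question, and she can compare doubling times as planned.

I did pause over the speed. In these plates on a 3-mm orbit, Hi5 cells and baculovirus-infected Sf9 need about 1,200 rpm to stay suspended. Sinking speed rises with the square of diameter, so a setting that carries healthy Sf9 can fail once infection swells them. Her cells, however, are uninfected Sf9 from seeding to the last count, and her experience at 1,000 rpm covers exactly those cells. There is no reason to repeat the work at a higher speed.

I recommended the usual analysis.

1. Check the records to confirm that both lots started from the same parent culture at the same density, and that neither was confined to the edge wells, where evaporation is greatest.
2. Plot the natural logarithm of viable cell density against time for each well. Select the interval over which growth is exponential, leaving out any initial lag or final plateau.
3. Fit a straight line over that interval. Its slope is the growth rate, μ, and the doubling time is ln(2)/μ.
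4. Average the wells for each lot within a plate, and take the difference between lots. Base the uncertainty on independently started cultures, because wells filled from one flask show only technical variation.
5. Compare viability and diameter between lots on each day, since a poor medium can stress cells before it clearly slows them.
6. Accept the lot if it meets the laboratory's normal limits and growth holds up over the customary few passages.

Her report should state the plate, volume, orbit and speed, and say that the conclusion concerns the growth of uninfected Sf9. Within that scope, a reproducible difference between the two sets of wells can reasonably be attributed to the medium.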